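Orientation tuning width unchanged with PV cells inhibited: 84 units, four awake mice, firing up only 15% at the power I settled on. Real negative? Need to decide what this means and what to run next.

I wouldn't call it a real negative yet. A 15% rise is a mild perturbation, and moderate PV suppression can change gain while leaving width nearly intact, so you haven't ruled out an effect of stronger suppression.

I'd go in this order:

1. Put a confidence interval on the width change, bootstrapping mice and then units. If it excludes the broadening you care about, you have a useful negative at this strength.
2. Fit each unit's light-on responses against light-off. Slope gives gain and intercept gives offset. Check circular variance too, since fitted width ignores an offset.
3. Confirm that PV cells were suppressed. Narrow-spiking units should drop within milliseconds. If effects fade with depth or expression is patchy, improve light delivery or record nearer the injection.
4. In two or three mice, raise power gradually until spontaneous firing is up 50 to 100% without runaway activity, then interleave three or four powers up to that level. Excessive suppression may leave cortex persistently bursty, compromising light-off trials too. That risk is uncertain and varies between labs, so compare light-off rates, burstiness and visual responses before any light, after calibration and at the end. Use 15° steps and around 20 repeats, separate running from stationary trials, and repeat the top power in an opsin-free mouse to control for heating.

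If width holds while rates climb substantially and light-off activity stays stable, report gain control with preserved tuning. If it broadens only at higher powers, that dose dependence is your result. If rates plateau near 15%, try a stronger inhibitor such as stGtACR2, again starting dim.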